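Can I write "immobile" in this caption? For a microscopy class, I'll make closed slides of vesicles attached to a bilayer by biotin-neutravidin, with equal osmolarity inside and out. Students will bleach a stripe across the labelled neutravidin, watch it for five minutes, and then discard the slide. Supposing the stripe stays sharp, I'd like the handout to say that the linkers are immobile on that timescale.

A bleached stripe fades when dark molecules trade places with fluorescent neighbours, so one that stays sharp means that very little exchange has taken place.

The word would mislead if you used it to predict the response to a hyperosmotic shock, because blisters can drive such linkers sideways and open dark gaps among them. Your slides stay closed and osmotically balanced until they are thrown away, so the caption describes only a resting contact. Go ahead and write, "The neutravidin in this contact is immobile over five minutes."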